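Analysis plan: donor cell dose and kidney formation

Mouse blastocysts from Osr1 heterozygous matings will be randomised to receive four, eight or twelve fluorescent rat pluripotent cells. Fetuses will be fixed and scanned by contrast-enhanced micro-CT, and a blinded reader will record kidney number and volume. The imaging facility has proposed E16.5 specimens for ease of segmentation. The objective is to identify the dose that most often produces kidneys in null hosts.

The endpoint will be E13.5. Kidney rescue requires approximately 30–40% rat cells in the tail, a level reportedly incompatible with survival beyond E14.5. Scanning at E16.5 would select poorly colonised survivors and could make the most effective dose look useless.

Before fixation, we will record viability, sample for host genotyping and take the tail for flow cytometry. Deaths and resorptions will be tabulated by dose.

Kidney number will be plotted against tail chimerism by genotype and dose. Because the expected threshold is provisional, we will estimate it as the interval between the least chimeric null with kidneys and the most chimeric null without. Rescue will equal nulls with kidneys divided by live null chimeras, reported above and below that interval. An arm with no kidneys and no nulls near 30–40% will be classed as giving insufficient contribution to test rescue.

A preassigned subset will be dissected fresh. Its kidneys will spend five to seven days on filters in DMEM with 10% serum before WT1, PAX2 and LTL staining. No claim about renal function will be made.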